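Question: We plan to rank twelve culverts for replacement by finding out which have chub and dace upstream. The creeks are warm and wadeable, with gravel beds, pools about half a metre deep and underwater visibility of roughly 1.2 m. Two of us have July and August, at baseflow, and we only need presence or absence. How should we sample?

Best answer: Your ranking rests on blanks, and your targets can move away from whoever is sampling. Any method that has to catch an animal loses those that get clear, even if they stay in plain sight. That is probably why small seines miss so many open-water minnows. If the haze nudges you towards one, occupied creeks may look empty, and you could replace the wrong culverts.

Snorkel instead. Even near 1 m visibility it tends to beat a 3 m seine for these fish, and it often yields two to three times the detections. Cloudiness lowers seine detection too, while depth, up to about 0.4 m, helps only the snorkeler. Confirm that horizontal visibility exceeds 1 m, then work upstream through 100 to 200 m above each culvert at about 2 m per minute, in good daylight. Visit every reach at least twice.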